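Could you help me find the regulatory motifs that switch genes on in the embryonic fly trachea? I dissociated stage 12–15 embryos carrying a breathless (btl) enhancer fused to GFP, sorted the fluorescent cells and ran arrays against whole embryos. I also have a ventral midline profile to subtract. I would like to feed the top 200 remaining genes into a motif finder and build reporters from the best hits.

Establish where those genes are expressed first, or you may discover motifs for the wrong tissue. A btl reporter also lights up amnioserosa, lateral ectoderm and endoderm. Your sorter accepts those cells, and their transcripts survive midline subtraction.

1. Image your line at high gain through entire embryos at stages 12–15, recording every green tissue.

2. Measure sorted-to-embryo ratios by qPCR for trachealess, a marker of each other green tissue, and twist for mesodermal carryover. A pure tissue supplying 5–10% of embryonic RNA should enrich its exclusive markers ten- to twentyfold. With btl, expect nearer twofold for trachealess, although its expression elsewhere prevents a direct purity estimate.

3. If other labelled tissues rise as much as trachea, sort again using another validated enhancer, or two labels shown to overlap only in trachea.

4. If you cannot repeat the sort, treat your 200 genes as candidates. Search for motifs only among those placed in trachea by in situ annotations or your own staining, and be prepared to discard many.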